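**Handout: Interpreting replacements**

To test whether an equine virus's Rev protein must bind itself to export RNA from the nucleus, researchers block self-association with the mutation L95D. This also disrupts Rev's nuclear localization, so export fails even for RNAs that tolerate poor self-association.

Yeast researchers remove lysines from proteins stalled on ribosomes so that they escape disposal and aggregate. But lysine-free GFP accumulates poorly, possibly through misfolding, and makes a poor reporter of aggregation. In both cases, an edit aimed at one property damages another that the readout needs.

**Exercise**

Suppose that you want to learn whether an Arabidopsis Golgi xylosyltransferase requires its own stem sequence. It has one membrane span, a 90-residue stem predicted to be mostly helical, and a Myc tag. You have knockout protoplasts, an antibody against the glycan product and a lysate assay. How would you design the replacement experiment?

**Solution**

A stem swap also alters two things together. Sequence is the target, like self-association or lysine-dependent disposal. Geometry is the bystander, like Rev's location or GFP's abundance. Ninety helical residues span about 135 Å, whereas 90 flexible ones coil but can reach 315 Å. Any resulting defect would be wrongly charged to sequence. Unlike Rev, this enzyme has no obvious address label to restore, so the thing to adjust is the linker.

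Equal residue counts don't give equal lengths. A linker can overshoot as well as fall short, and one about half as long can work better. That rests on one enzyme, so test it here with glycine-serine linkers of about 5, 50 and 90 residues beside wild type. Measure product and activity divided by enzyme abundance, then interpret the best construct. One full rescue shows that the sequence is unnecessary for activity under these conditions.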